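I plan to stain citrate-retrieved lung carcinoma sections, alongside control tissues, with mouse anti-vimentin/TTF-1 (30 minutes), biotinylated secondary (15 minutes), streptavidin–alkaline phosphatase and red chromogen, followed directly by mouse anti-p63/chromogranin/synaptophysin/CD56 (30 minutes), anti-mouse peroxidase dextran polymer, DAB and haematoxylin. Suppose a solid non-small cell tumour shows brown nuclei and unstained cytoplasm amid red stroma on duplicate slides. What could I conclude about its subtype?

This pattern reads as squamous differentiation. Your panel separates its markers by colour and compartment: red nuclei mean TTF-1, red cytoplasm means vimentin, brown nuclei mean p63, and brown cytoplasm or membranes mean a neuroendocrine marker. The tumour is therefore p63-positive, with no detectable TTF-1, vimentin, chromogranin, synaptophysin or CD56. The red stroma is the expected vimentin staining and confirms that the first detection system worked.

What could undo this is that both rounds use mouse antibodies, with no stripping or blocking between them. The anti-mouse polymer could in principle bind leftover TTF-1 antibody and deposit DAB in the nuclei of an adenocarcinoma, imitating p63.

For that to mislead you, however, the first-round antibodies would have to remain accessible beneath the secondary antibody, streptavidin complex and red precipitate, and then generate enough DAB to hide the red completely. Any nucleus holding that much TTF-1 antibody would already have turned red, so modest carry-over would leave it red or reddish brown. Your slides also contain a direct check. The stroma is loaded with mouse anti-vimentin and was exposed to the same polymer and DAB. Cross-binding strong enough to turn nuclei wholly brown would have browned the stroma too, yet it remains red on both slides. Carry-over therefore does not explain these nuclei.

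With the control tissues staining as expected, the initial reading holds. The absence of TTF-1 weighs against adenocarcinoma, the unstained cytoplasm gives no support to neuroendocrine differentiation, and the brown nuclei represent real p63 expression. In a solid tumour, this profile supports poorly differentiated, non-keratinising squamous cell carcinoma, which on a small biopsy you would report as non-small cell carcinoma, favour squamous cell carcinoma.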